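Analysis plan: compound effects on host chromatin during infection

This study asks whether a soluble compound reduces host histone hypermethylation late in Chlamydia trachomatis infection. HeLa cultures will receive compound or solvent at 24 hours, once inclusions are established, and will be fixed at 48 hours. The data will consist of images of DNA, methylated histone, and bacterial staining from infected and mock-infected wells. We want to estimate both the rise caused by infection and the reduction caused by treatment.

An estimate taken only from refed wells would understate the rise caused by infection. Replacing medium at 24 hours itself removes part of the later hypermethylation, leaving less for a compound to reduce even though the solvent control remains valid.

Untouched wells will therefore define the infection effect, and treatments will go into the medium already present. We will mix stock with about 100 µL drawn from each well and return it, using added volume = well volume × final concentration / (stock concentration − final concentration). Infected and mock cultures will each have untouched, fresh-medium-only, solvent, and compound arms.

With inclusions masked, we will report nuclear intensities and the percentage of nuclei above twice the matching uninfected mean. Comparisons will proceed in this order:

1. Untouched infected versus untouched mock establishes the phenotype.
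2. Fresh medium versus untouched measures the feeding loss.
3. Solvent versus untouched tests our unverified assumption that dosing preserves the phenotype.
4. Compound versus solvent estimates the treatment effect.

Inclusion fluorescence will flag reductions that could reflect lower bacterial load.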